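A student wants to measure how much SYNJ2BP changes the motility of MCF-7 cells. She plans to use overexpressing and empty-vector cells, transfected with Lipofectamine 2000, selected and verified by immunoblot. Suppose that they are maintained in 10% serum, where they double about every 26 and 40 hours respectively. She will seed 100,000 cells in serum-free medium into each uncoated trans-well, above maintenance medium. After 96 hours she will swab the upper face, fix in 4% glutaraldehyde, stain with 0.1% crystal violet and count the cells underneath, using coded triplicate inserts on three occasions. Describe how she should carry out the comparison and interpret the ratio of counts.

She should shorten the assay and control for growth, because the 96-hour ratio cannot be read as a change in motility. The overexpressing cells could give up to roughly 2.5 times the control count while moving no better.

The count underneath depends on how many cells cross and how often they divide. In 96 hours, a 26-hour doubling time allows about 3.7 doublings, or a 13-fold increase, whereas a 40-hour doubling time allows 2.4 doublings, or about fivefold. Serum-free seeding will not prevent this, since serum diffuses through the membrane and cells that cross sit in maintenance medium. Attachment lag and crowding may narrow the gap, but it still favours the overexpressing line. Coding and replication would only measure that bias more precisely.

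She should count at about 18 to 24 hours, when the expected growth advantage is roughly 1.2 to 1.25-fold. MCF-7 cells migrate slowly, so if too few cross, she can extend to 48 hours after treating both lines with mitomycin C at a dose that stops division without killing them. In either case, she should seed parallel wells under matching conditions to measure relative cell number at the endpoint, and keep her coded triplicates on three occasions.

She can then divide the trans-well ratio by the cell-number ratio for each occasion. A corrected value consistently above one supports increased motility, while a value near one suggests that growth explains the difference.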